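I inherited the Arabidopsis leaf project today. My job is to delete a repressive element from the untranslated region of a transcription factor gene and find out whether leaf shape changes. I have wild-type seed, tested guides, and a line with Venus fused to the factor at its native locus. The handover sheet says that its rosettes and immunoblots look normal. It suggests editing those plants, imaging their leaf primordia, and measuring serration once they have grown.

Brightness tells me how much fusion protein is present, but not how well each molecule works. The immunoblots have the same limit, and normal rosettes show only that there is enough activity for ordinary growth. If Venus blunts the factor slightly, I could get glowing nuclei and ordinary leaves from a deletion that would reshape a wild-type plant.

So I need to edit the wild type too and recover matching deletions. Backcrossing will not help, since Venus and the edit would travel together. I will grow both mutants beside both parents.

The Venus plants will give me fold derepression, which is mutant over parental nuclear signal, each with background subtracted, in equivalent cells of equally aged primordia. I will check by RT-qPCR that the transcript behaves alike in both backgrounds.

I will measure serration depth in everything, but my claim about shape will rest on the untagged plants. Milder changes with Venus at similar derepression would implicate the tag. The precedent I know is just one worm protein, so I should test this without assuming the outcome.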